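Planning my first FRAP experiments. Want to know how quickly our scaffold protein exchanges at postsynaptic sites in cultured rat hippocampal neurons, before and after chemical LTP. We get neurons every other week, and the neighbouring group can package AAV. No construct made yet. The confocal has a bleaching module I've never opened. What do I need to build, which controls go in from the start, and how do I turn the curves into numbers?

Build an AAV expressing your scaffold fused to mEGFP from the synapsin promoter, tagged where it spares known binding or lipidation sites. Stay under about 4.7 kb including ITRs. If it won't fit, use lentivirus, or a CRISPR knock-in if overexpression distorts synapses. Infect around DIV 7 with a titration, add sparse mCherry for spine shape, and image at DIV 16 to 21. Meanwhile, learn the bleaching module on any GFP-expressing cells.

At 37°C, take ten baseline frames, bleach a few 1 µm spots by 60 to 80% at 488 nm, then image every 10 to 30 seconds for 30 minutes, extending if recovery hasn't plateaued. For LTP, try 200 µM glycine for 3 to 5 minutes in magnesium-free saline with bicuculline and strychnine. Bleach different spines before and 20 minutes afterwards.

Include mock stimulation, 50 µM APV, unbleached spines and a fixed sample to check for reversible bleaching. Confirm LTP by spine enlargement, and compare expression with endogenous protein by staining.

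Subtract background, divide by unbleached spines, and scale prebleach to one and the first postbleach frame to zero. Fit a single exponential: the plateau is the mobile fraction, and the half-time is 0.69 divided by the rate constant. Spine growth can mimic recovery, so track mCherry too. Aim for ten neurons per condition from each of three preparations, treating preparations as replicates.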